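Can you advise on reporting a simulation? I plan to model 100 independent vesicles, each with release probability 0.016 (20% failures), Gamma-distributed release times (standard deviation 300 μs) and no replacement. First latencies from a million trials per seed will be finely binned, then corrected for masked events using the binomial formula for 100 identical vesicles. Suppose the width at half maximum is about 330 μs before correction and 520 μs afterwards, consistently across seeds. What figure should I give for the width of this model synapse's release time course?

Give about 520 μs, stated as the full width at half maximum of the corrected release time course. The 330 μs figure is the width of the first-latency distribution and should be labelled that way if you include it.

The two differ because the earliest release in a trial hides any later ones. Your synapse releases 1.6 vesicles per trial on average, and roughly 60% of successful trials contain more than one. First latencies therefore underrepresent late events and form a narrower peak. The binomial correction restores those events.

One might ask whether assuming identical vesicles biases the result, since real release probabilities vary. For that to affect your figure, the simulated vesicles would have to depart from the correction's assumptions, and they don't. You generate 100 independent, identical vesicles without replacement and invert exactly that model. With a million trials and fine bins, sampling and binning errors are small, as the agreement across seeds supports for sampling.

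There is also no conflict with the 300 μs standard deviation, because the ratio of width to standard deviation depends on shape. A Gamma distribution with shape 2 and that standard deviation, for example, has a half-maximum width of about 520 μs.

You could write: "The release time course had a full width at half maximum of approximately 520 μs after binomial correction, compared with 330 μs for uncorrected first latencies."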